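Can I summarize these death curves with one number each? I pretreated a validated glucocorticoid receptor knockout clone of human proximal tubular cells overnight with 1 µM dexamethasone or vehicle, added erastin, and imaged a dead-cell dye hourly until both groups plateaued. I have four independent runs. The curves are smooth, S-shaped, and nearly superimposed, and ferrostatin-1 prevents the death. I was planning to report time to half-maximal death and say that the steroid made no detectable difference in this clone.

Fit each run's curves and compare the half-maximal times as pairs, just as you planned. Use a four-parameter logistic curve of dead fraction against time, take its midpoint, and subtract the vehicle value from the dexamethasone value within each run. Report the mean difference with its 95% confidence interval, counting runs as your replicates, and show the curves beside it.

A single number can mislead when dexamethasone pushes tubular cells in two directions. It lowers glutathione, which favors early death, while inducing ferritin and lowering labile iron, which probably slows later death. Treated cells can then fare worse than controls at first and better afterward. In that case you need the direction of the effect at each time, together with iron measurements.

That late protection depends on the glucocorticoid receptor, however, and your clone has none. Your curves also stay together all the way to the plateau, so the midpoint summarizes them fairly. If the interval includes zero, your wording is right, and its width shows how large a shift remains plausible.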